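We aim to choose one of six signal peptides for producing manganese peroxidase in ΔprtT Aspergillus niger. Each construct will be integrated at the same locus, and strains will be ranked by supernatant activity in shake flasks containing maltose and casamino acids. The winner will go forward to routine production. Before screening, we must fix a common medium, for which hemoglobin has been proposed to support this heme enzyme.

The ranking should be made in the medium we will use for production, so supplement selection comes first. Hemoglobin will not be the automatic choice. Heme-free soy or skim milk can replace it without loss in this host, and beating an albumin control would not demonstrate a need for heme, as albumin gives only a partial boost.

Since this result is not uniform across labs, our reference construct will undergo a pilot. Triplicate flasks will receive nothing, 5 g/L soy, 2.5 g/L hemoglobin, 500 mg/L fresh hemin, or soy and hemin together. Soy will be autoclaved as a 50 g/L stock (121 °C, 15 minutes). Hemoglobin will be 0.2 μm filtered to preserve its benefit, and hemin will remain unautoclaved. Day-two and day-four readings will be corrected for false peroxidase signal using untransformed host grown in each medium.

Soy will be selected if it gains at least as much as hemoglobin, with hemin retained only if it adds activity. Otherwise, the best medium will be selected. We will then screen all six strains with a single supplement lot and advance the one with the highest corrected activity.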